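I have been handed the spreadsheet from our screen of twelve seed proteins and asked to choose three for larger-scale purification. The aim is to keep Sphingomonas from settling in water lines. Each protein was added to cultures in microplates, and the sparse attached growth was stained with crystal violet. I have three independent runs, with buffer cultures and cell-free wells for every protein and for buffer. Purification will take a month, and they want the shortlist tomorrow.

Each candidate has its own cell-free wells, and the growth is sparse enough for those readings to decide the ranking. If I subtract them, I may simply select whichever proteins stain empty plastic best. That staining can shrink when bacteria are present, so an inactive protein could come out on top.

I'll look at the raw well averages first and make sure buffer cultures stand clearly above cell-free buffer. Otherwise, there is no inhibition I could measure. Then cell-free buffer becomes everyone's blank. My score is D, protein culture minus buffer culture, with a confidence interval across runs.

Cell-free protein minus cell-free buffer goes in its own column, I. I can't predict which proteins will interfere, so I'll flag any that stain more alone than in culture, without assuming the rest are safe to subtract. Provided cultures keep between none and all of I, each effect falls between D − I and D, give or take sampling error.

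Only a clearly negative D earns a place, since retained dye cannot cause that. Anything promising only at D − I needs attached-cell counts before we spend a month on it.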